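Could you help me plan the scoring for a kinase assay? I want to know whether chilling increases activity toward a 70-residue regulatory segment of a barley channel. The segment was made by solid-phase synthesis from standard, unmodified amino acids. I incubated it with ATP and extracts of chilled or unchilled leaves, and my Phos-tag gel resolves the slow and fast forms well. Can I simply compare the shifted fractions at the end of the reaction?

Yes, you can. Endpoints mislead when a substrate enters the reaction already carrying phosphate, as can happen to proteins expressed in E. coli, even those without a kinase domain. Your segment was built chemically from unmodified residues, so it started with none and needs no phosphatase pretreatment or extra purification.

Calculate slow/(slow + fast) for each lane, and compare chilled with unchilled samples on the same gel across independent extracts. Make the usual checks that loading is even and that phosphatase reverses the shift. You can then attribute that fraction to net phosphorylation by the extract.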